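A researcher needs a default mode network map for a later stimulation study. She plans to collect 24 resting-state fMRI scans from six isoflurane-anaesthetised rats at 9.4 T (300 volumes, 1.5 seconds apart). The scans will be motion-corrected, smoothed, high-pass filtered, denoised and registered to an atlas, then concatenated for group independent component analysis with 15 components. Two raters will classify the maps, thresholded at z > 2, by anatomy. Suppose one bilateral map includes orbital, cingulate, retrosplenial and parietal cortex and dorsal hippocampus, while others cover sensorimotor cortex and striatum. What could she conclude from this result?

Let's start with what the analysis gives us. Each component groups regions whose signals fluctuate together. Orbital, cingulate, retrosplenial and parietal cortex with dorsal hippocampus is the expected anatomy of the rat default mode network, and here it separates from sensorimotor cortex and striatum.

Now suppose the map later proved misleading, although preprocessing looked clean and both raters agreed. What could they have missed? We might first suspect the choice of 15 components, since raters only see what the decomposition offers. Too few components can merge networks, while many can split one into subnetworks. To overturn the identification, we would need merging severe enough to join unrelated systems. The separate sensorimotor and striatal maps argue against that, and the main expected regions are all present. Fifteen is reasonable for large-scale rat networks, and a different number would probably adjust the boundaries or subdivide this one.

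We could also suspect a shared vascular or anaesthetic signal, since cingulate and retrosplenial cortex lie near midline vessels and anatomical agreement cannot prove neural origin. But that signal would have to dominate after denoising and reproduce this particular distribution. A venous artefact should follow the sinuses, and isoflurane bursts should recruit cortex broadly, including sensorimotor areas. Neither fits a selective bilateral map reaching orbital cortex and hippocampus, so we can regard this explanation as unlikely.

She can therefore conclude that she has identified the rat default mode network, as defined by anatomy and resting connectivity under isoflurane, distinct from the sensorimotor and striatal networks. It is a suitable template for her stimulation study under the same anaesthetic conditions. We should treat the z > 2 edges as approximate and remember that the 24 scans represent six animals, but neither point changes the identification.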